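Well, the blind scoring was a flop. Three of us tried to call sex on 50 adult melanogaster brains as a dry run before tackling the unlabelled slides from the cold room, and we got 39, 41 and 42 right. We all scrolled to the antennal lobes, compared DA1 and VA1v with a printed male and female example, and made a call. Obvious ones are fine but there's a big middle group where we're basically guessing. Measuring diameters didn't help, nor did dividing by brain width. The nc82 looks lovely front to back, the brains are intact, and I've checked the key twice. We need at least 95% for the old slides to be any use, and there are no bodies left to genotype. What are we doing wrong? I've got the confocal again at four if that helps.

You're probably looking in the wrong place. DA1 and VA1v are larger in males on average, but individuals overlap. The male-enlarged protocerebral regions barely overlap between sexes and are visible in raw nc82 slices. Inspect these first, keeping DA1 as support:

- The ring around the mushroom body peduncle.
- The arch above the central complex.
- The lateral junction, where they meet.
- The pars intercerebralis region at the dorsal midline.

At four, take whole central brain stacks of your known brains at about 1 µm steps, unless you already have them. Learn the features on several per sex at matching depths, then rescore the rest blind. With practice and good staining you may get close to 100%, but confirm on about 100 fresh known brains, since even 48 out of 50 wouldn't establish 95%. Image a few old slides today too, because fading, flattening or dorsal damage could spoil the transfer.

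If errors persist, recheck your landmarks, then register the stacks to a mixed-sex template with CMTK or ANTs. Classify by total volume within the male-enlarged regions, taken from the Jacobian determinants. Cross-validate, keeping any region selection inside the training folds.

If you still fall short, accept only calls above a validated confidence threshold and leave the rest unassigned. For precious brains, unmounting and trying Y chromosome PCR is a last resort, though fixation makes it unreliable. Check the old slides' genotypes too, since altered transformer or fruitless function can make female brains look male.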